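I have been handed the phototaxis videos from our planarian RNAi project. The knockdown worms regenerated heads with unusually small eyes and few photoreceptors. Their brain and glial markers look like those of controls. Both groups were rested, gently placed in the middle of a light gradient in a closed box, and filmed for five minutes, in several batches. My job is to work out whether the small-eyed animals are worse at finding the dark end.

My first question is whether videos of rested worms can answer this. They can mislead when glia are depleted, because such worms may look nearly normal at rest and falter only after sustained stimulation, possibly because neurotransmitters and waste are not cleared. In that case I would want recordings before and after about 20 minutes of shaking under direct light.

These worms have their glia, though. What they lack is photoreceptors, and a shortage of those is present from the first second of the assay. I have no reason to expect rest to conceal its effect, so the ordinary comparison is right and I can use the videos I have.

1. I will have the files renamed so that I score them blind.
2. I will divide the arena into equal zones, numbered upward toward the dark end, and record each worm's zone every minute. That will help me tell slow arrivals from failures.
3. I will keep worms that never reach the dark, since dropping them would flatter whichever group does worse.
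4. I will test each group's mean position against the midpoint with one-sample t-tests and Bonferroni correction. Time zero stays out, because the worms were placed there.
5. I will compare the groups directly, using a model that accounts for batches and repeated readings. My estimate is knockdown position minus control position, and a negative value means weaker light avoidance. One group beating chance while the other does not would be insufficient by itself.
6. I will measure speed and heading. Normal gliding in scattered directions would fit poor vision, whereas slow travel straight toward the dark would suggest a movement problem.

If the groups turn out alike, I will report the difference with its confidence interval and say that no impairment was detected in this gradient. I can start scoring today.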